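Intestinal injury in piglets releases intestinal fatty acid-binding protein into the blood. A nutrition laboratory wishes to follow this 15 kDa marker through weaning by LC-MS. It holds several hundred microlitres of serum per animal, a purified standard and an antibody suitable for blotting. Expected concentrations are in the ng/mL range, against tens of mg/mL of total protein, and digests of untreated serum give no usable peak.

Scarce proteins of about 30 kDa or less can be enriched by precipitating the abundant ones with acetonitrile. Success depends chiefly on the diluent. In water, there is a narrow range, around 60–65% solvent, in which albumin is insoluble and small targets remain dissolved. Phosphate or PBS makes the targets precipitate earlier and closes that range, and other buffers should be regarded with suspicion.

Retreating to a gentler 50% leaves more albumin in the extract. Urea may do the same, and it is not needed to loosen bound targets because acetonitrile already causes partial denaturation.

1. Dilute 100 µL of serum with 100 µL of pure water.
2. Mix in 300 µL of acetonitrile to reach 60%. For another fraction f, use the aqueous volume × f/(1 − f).
3. Hold the tube in a sonic bath at 20 °C for 10 minutes.
4. Pellet the precipitate for 10 minutes at 12,000 × g.
5. Transfer the supernatant and dry it under vacuum for digestion.

Expect to remove around nine-tenths or more of most abundant proteins. Much higher solvent percentages bring no benefit, and work near 1 ng/mL may require size exclusion as well.

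Support for the salt effect is qualitative, and serum contributes salt of its own, so confirm the conditions at the dilution actually used. Treat spiked piglet serum with 45%, 50%, 55%, 60%, 65% and 70% acetonitrile. Run every pellet and supernatant on a stained gel and an immunoblot, since staining alone cannot show that the marker has been lost. Select the lowest percentage that clears albumin and preserves the marker. If none qualifies, try additional water before reducing the solvent.

Estimate recovery by dividing the signal from intact standard added to serum by that from an equal amount added to the finished supernatant, subtracting the unspiked signal from each. Labelled peptides introduced later cannot correct precipitation losses. Individual measurements may vary by about a third and agree only moderately with ELISA, so establish precision before comparing animals.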